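# FRET rises and resets do not by themselves show ATP-driven nucleosome sliding

When a motor pulls labelled DNA into a tight complex, both the label and enzyme binding can confuse the readout. With the human remodeller CHD4, nucleosomes carrying an internal dye on the entering DNA, 9 bp outside the core, slide less completely than unlabelled or exit-labelled ones. In single-molecule FRET between this dye and a labelled histone, CHD4 without ATP produces a gradual rise about half as large as with ATP. Resets to the starting value follow roughly two thirds of rises in either condition.

A slow rise and sudden fall look like a motor advancing and reversing, but neither feature alone demonstrates ATP-driven movement. A stable nucleosome-only trace does not settle this, because it omits the effect of binding. Record FRET with enzyme alone and with enzyme plus a non-hydrolysable ATP analogue such as AMP-PNP, and attribute only the extra rise with ATP to hydrolysis.

The dye may impair sliding by obstructing DNA entry, which would make some resets failed attempts in which the DNA slips back. Resets could instead reflect enzyme dissociation or relaxation of strained DNA, independently of the dye.

These effects occur with CHD4 on single Widom 601 nucleosomes in vitro, and the sliding defect is known for one dye, AF555, at one position. Their reach to other remodellers, labels and DNA sequences isn't established.

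Results also differ between labs, so check your own construct. Compare matched nucleosomes with and without the entry dye side by side in a native-gel sliding assay, detecting both with the same stain. Reproducibly reduced sliding indicates label interference, though it does not identify the cause of resets.

To follow productive sliding, put the dye on an exit end with no linker DNA. There, sliding lowers FRET and CHD4 binding alone leaves it unchanged, whereas a dye at the end of a 9 bp linker still shows binding-induced rises and resets. This is a partial fix, because it reports DNA leaving the core and cannot replace measurements of entry.

If your labelled nucleosomes slide normally and the FRET changes require ATP hydrolysis, the usual reading of motor-driven movement is reasonable. Until you know that, allow for both binding and label effects, and do not treat resets as evidence that the motor reverses or as a measure of how far it travels.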